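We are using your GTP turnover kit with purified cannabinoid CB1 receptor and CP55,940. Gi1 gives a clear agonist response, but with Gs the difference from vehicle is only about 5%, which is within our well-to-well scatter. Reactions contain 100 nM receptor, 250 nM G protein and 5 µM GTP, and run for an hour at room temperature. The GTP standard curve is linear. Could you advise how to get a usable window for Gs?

The likeliest explanation is that CB1 couples much more weakly to Gs than to Gi1, so conditions that suit Gi1 give too little turnover. Your Gi1 response and standard curve show that the receptor and detection are working.

First, run GTP alone, Gs alone, and Gs plus receptor with vehicle, 10 µM CP55,940 or 10 µM rimonabant. Use at least four replicates with matched DMSO and detergent.

If little GTP is consumed anywhere, try 300 nM and 1 µM receptor with 0.5 to 1 µM Gs, reading at 60, 120 and 180 minutes. Lowering GTP to 1 or 2 µM can also make the fractional change larger. Aim for roughly 30 to 50% consumption with agonist.

If vehicle already consumes much of the GTP, background is hiding the response. High turnover with Gs alone calls for less Gs, a check that beta-gamma is at least equimolar, or further purification. If rimonabant suppresses it, the receptor is constitutively active, so shorten the incubation and report the inverse agonist baseline alongside vehicle.

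If neither helps, test your Gs with a known partner, such as the β2 adrenergic receptor with isoproterenol, and replace it if that fails. With active Gs, WIN55,212-2 as the agonist is worth trying. So is CB1 in nanodiscs if yours is in detergent, which may weaken coupling to one G protein while sparing another. The window may remain small, in which case cAMP in cells treated with pertussis toxin is a good fallback.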